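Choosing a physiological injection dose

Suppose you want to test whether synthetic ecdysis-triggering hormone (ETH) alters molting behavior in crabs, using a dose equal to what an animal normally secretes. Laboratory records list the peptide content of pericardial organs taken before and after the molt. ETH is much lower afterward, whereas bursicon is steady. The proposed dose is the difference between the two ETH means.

That difference may represent tissue left in the crab. ETH is concentrated on the organs' anterior and posterior bars, which are easily lost around the molt, and incomplete recovery can lower the yield roughly twentyfold. Bursicon occurs throughout, so its stability offers no reassurance. Unless the records confirm intact bars, derive no dose from the subtraction. Start instead from dose = peak hemolymph concentration × hemolymph volume. A peak near 2 nM calls for about 2 pmol per milliliter of hemolymph. This approximates the natural peak but, because it ignores clearance, does not measure total secretion.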